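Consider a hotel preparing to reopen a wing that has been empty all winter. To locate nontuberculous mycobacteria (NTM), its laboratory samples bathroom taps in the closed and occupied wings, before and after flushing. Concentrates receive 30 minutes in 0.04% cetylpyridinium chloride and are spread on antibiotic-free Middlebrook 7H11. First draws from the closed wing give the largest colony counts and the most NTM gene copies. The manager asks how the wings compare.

Most analysts would convert colonies directly to NTM per liter and cite the qPCR as support. This can overstate recovered NTM tenfold or more. The decontaminant merely reduces other bacteria, and when they start out abundant, their survivors fill the plate. NTM may then account for less than one colony in ten, compared with at least three in four from low-background taps. Because stagnation encourages both populations, qPCR can be high whatever the colonies are.

The heterotrophic plate count is the better warning. Thousands of CFU/mL suggest poor selectivity, although no cutoff has been validated and only identification settles the matter.

Select at least 10% of each sample's colonies at random. Identify them by MALDI-TOF after bead beating, with a mycobacterial library and positive control, and stain or sequence any left unnamed. Then calculate, separately for every tap and flush stage:

Adjusted CFU/L = presumptive CFU/L × (NTM isolates ÷ isolates analyzed).

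Compare the wings again, showing both counts and the isolate numbers. A small adjusted value beside strong qPCR marks a compromised culture and does not show that NTM are scarce.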